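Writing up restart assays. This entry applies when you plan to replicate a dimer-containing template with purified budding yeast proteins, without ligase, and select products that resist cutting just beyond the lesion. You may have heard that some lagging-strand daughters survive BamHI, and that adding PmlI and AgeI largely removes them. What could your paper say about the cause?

The usual approach is to credit the farther sites, but the mix also changes site number, enzyme identity and enzyme volume.

1. State that some lagging-strand daughters survive, citing their Okazaki fragments, because resistance alone cannot identify them.
2. Call the cause unclear, since resistance may be local to the lesion or extra enzymes may simply offer more chances to cut.
3. Before claiming more, compare BamHI, triple BamHI, the farthest enzyme and all three on one sample, which helps separate dose from position.
4. Otherwise, credit the whole digest, since that is what works.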